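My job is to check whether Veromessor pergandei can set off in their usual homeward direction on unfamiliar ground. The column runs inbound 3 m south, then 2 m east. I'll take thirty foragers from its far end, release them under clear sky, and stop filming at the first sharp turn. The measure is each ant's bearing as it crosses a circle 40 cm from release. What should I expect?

I'm cutting off a two-stage journey at a turn, which can discard travel that is still directed. These ants can change to the next leg without trail or known views, probably through path integration, so my films may end just as they start east. Calling that search would be unjustified.

But could it alter my measure? Such switches come on average at 40–80% of the way to the bend, here 1.2–2.4 m out. My bearing is already taken at 40 cm, and the meaning of a later turn can't change it.

I expect departures clustered around south, along the outer leg. I'll keep the short recordings, run a Rayleigh test on the thirty crossing bearings, and compare the mean's 95% confidence interval with south.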